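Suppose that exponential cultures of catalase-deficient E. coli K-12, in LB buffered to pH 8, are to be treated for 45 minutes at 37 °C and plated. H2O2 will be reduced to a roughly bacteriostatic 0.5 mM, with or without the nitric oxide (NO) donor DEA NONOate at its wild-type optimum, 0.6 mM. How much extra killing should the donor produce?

Peroxide alone might seem likely to leave nothing to count, but a bacteriostatic dose leaves plenty.

The weak point is a dose optimized with a target present and reused in its absence. When an agent both harms and protects, its best dose reflects a balance of effects, and removing one shifts that balance.

Here, 0.6 mM excels in wild type because it inhibits about 95% of catalase activity. NO also sensitizes by blocking respiration, which promotes iron-driven damage, but that block is complete near 0.03 mM. Further NO protects, possibly by binding iron. Expect little or no extra killing, probably through cancellation, which invites the false conclusion that catalase is the only target.

Because the wild-type optimum can hide the second pathway, lower the donor as well as the peroxide. Begin with 0.06 mM donor and 0.5 mM H2O2, then compare 0, 0.06, 0.15 and 0.6 mM donor, each with and without peroxide. Sensitization should appear at 0.06–0.15 mM and fade at the highest dose.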